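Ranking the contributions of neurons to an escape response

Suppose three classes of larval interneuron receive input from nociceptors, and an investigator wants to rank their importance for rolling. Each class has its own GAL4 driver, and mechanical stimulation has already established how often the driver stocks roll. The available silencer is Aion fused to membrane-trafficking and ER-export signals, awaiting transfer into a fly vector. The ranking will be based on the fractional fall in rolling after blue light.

The fractional fall is 1 − P(after)/P(before), where P is the proportion of larvae that roll. It describes a contribution to normal behaviour only if P(before) is normal. The ranking therefore depends first on how much opsin is expressed.

Maximal expression seems the fairest way to silence every class. However, trafficking signals reduce the amount needed, and a 20×UAS vector can impair rolling before illumination. An important class may then appear minor because much of its contribution has already been lost. Dividing by the depressed baseline does not restore that contribution.

1. Put the construct in a 5×UAS vector, such as pUAST-attB, at attP2. Omit translational boosters as a precaution. If two lines are affordable, compare 5×UAS and 20×UAS at the same site. Do not count on Kv2.1 soma targeting to strengthen inhibition in larvae.

2. For every driver, compare unilluminated, dark-reared, retinal-fed larvae with parental and no-retinal controls. Drivers differ in strength, so one successful cross does not validate the others.

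3. Where the baseline is abnormal, exclude light leaks and reduce expression, even if blue light produces a clear effect. Increase expression only where the baseline is normal and silencing is inadequate.

4. Illuminate at 460 nm and 0.08 mW/cm² for 30 seconds, then test every class at the same delay. The open fraction decays roughly as exp(−t/τ), with τ near 15 minutes.

5. Use separate animals to confirm that inhibition spans the testing interval and that an immediate reset, at 595 nm and 7 mW/cm², largely restores rolling.

6. Calculate the fractional fall, with confidence intervals, only for crosses with normal baselines. Silencing is usually partial, so a small fall may also reflect weak inhibition.

The baseline defect is documented for one opsin in one circuit, and its mechanism is unknown. Treat 5×UAS as a starting point, and let step 2 show what each cell class tolerates.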